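A biologist whose water mould line has lost its drug resistance in culture might assume that the resistance gene is now silent, and reuse the drug to select new transformants. If silencing is only partial, many false positives grow. Weak growth beside a strain that never had the gene gives the warning.

The general point is that an apparent shutdown has to be measured against real absence.

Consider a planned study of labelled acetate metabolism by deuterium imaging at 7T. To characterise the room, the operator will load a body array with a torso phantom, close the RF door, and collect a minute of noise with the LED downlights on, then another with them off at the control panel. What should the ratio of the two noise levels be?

Neither condition is a real absence, so any persistent activity will raise both. The darkened circuit resembles the partly silenced gene, and the receiver, like drug selection, responds to what remains. The likely source is drivers that stay powered. The ratio may therefore be close to one in either a quiet room or a contaminated one, and the lighting could be wrongly acquitted.

The informative reference is the lighting isolated at its circuit breaker, sometimes housed in the technical room. With facilities' approval, add this state and repeat all three. Divide the panel-off noise standard deviation by the breaker-off value to obtain R, which has to be measured locally. An R of 1.2 would mean 44% more scan time. Unless R is repeatably about one, scan with the breaker off.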